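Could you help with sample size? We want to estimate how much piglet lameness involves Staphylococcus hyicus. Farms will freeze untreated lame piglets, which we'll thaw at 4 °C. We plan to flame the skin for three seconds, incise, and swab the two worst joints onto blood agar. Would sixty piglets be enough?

Antibiotics suppressing growth would be the usual concern, but your animals are untreated. I'm more interested in the fact that each sample crosses a populated surface after only a moment's cleaning. Organisms in sheltered spots can outlast such treatment and be carried inward, and replication only makes that bias more precise.

Here, hair and folds probably shield bacteria from the flame. Since S. hyicus lives on skin as well as causing arthritis, you could overestimate its role with any number of piglets.

Before fixing that number, change the preparation. Remove dirt, apply 70% alcohol, let it evaporate, move the bottle and wipes away, and then flame. Limited evidence suggests that this roughly halves mixed cultures, leaving about three in ten. So also swab a normal-looking opposite joint, ahead of the diseased ones. Size the study to detect a difference in S. hyicus frequency between affected and control joints, using your first batch for a rough estimate of the background.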